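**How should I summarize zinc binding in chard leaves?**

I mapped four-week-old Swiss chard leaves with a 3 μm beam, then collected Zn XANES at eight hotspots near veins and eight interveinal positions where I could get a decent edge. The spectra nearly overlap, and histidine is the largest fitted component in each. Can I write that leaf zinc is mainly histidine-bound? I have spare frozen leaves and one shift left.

**Best answer:** Not yet. Spend that shift on bulk XANES of the spare leaves, and compare it with your hotspots.

The clue is "where I could get a decent edge." Those positions may be fairly zinc-rich themselves, even if they look dark beside a hotspot. Their overlap tells you nothing about tissue too dilute to measure, which could hold most of the zinc. Eight more similar positions would leave the same gap.

Keep the leaves frozen and use a wide beam, because grinding them thawed can let vacuolar acids rebind zinc. Fit everything with the same references and energy calibration, then see whether any blend of your sixteen spectra matches the bulk. If so, your sentence is supported. If not, check sample handling and base the leaf-wide claim on the bulk fit. The evidence for such reversals is slim and cannot predict what chard will do.

Also show where your points fall on the thickness-corrected count histogram. Should the bulk run fail, report those locations and loadings, leaving whole-leaf binding undetermined.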